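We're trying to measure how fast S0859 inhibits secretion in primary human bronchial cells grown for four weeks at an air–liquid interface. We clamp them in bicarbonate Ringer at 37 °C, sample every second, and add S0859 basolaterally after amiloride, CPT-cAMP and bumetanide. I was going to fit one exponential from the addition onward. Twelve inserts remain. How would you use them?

Give some inserts CFTRinh-172 first, time their S0859 response against vehicle, and fit your test traces only after that interval. S0859 briefly raises current even with CFTR blocked, apparently via calcium-activated chloride channels, which would skew your proposed fit.

To keep earlier points, pretreat apically with CaCCinh-A01, provided it demonstrably eliminates the bump and leaves CFTR current intact. Alternatively, subtract the baseline-corrected blocked trace, but only if it regains its starting level. Some preparations show a lasting fall without CFTR, and subtracting that would understate inhibition.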